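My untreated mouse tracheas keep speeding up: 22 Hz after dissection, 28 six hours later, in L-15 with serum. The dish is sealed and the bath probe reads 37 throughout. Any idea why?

Most likely nothing is wrong. Dissected mouse trachea held warm can speed up by this much on its own and keep rising for up to 12 hours. The cause is unknown, and it also happens in simple salts with glucose, so dropping the serum is unlikely to cure it.

Rather than waiting for a plateau, compare each treatment with time-matched untreated tissue from the same animal, and map your own drift in one full-length pilot.

It's still worth ruling out warming, since a few degrees at the tissue could explain this rise even though the bath is steady. Probe beside the trachea, prewarm the medium and shutter the lamp between recordings.

In the pilot, read the same fields every 30 minutes and add a freshly dissected trachea to the warm rig at hour five. If it also reads 28, suspect the rig; if it reads 22, the change is in the tissue.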